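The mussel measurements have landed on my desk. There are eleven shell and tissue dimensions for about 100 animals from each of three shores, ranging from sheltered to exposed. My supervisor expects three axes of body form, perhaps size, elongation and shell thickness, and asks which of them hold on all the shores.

What would count as an axis holding everywhere? My first thought was three PCAs and a congruence of at least .95. But I'd be comparing noisy estimates with each other, and even their best alignment can fall short for an identical axis. Failure would tell me little.

The better question is whether one set of loadings describes all shores almost as well as separate sets do.

I'll z-score by shore and write Xᵢ ≈ Fᵢ[C, Bᵢ]ᵀ, with s columns in each shore's Bᵢ and 3−s in the shared C. I can seed C from the combined data and Bᵢ from what remains. Each round takes the SVD Xᵢ[C, Bᵢ] = UDVᵀ, makes Fᵢ = √nᵢ·UVᵀ for nᵢ mussels, and re-estimates C by pooled regression and Bᵢ by within-shore regression, until convergence.

That means four fits, s = 0 to 3. With so few components, I'll accept the lowest interpretable s beyond which explained variance barely grows.

I don't know how well this behaves with three groups, so I'll rehearse on simulated shores, including some that share nothing.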